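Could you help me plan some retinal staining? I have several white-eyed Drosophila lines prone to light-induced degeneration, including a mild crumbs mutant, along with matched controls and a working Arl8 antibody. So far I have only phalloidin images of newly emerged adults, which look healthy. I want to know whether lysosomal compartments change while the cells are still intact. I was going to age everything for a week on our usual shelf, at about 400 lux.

Early lysosomal differences probably arise when light drives rhodopsin turnover and loads the degradative pathway. With little load, a mutant may resemble its control, so your shelf risks hiding the crumbs phenotype.

Give that line and its controls five days at 25°C on food with carotenoids, alternating 12 hours at 2,100–2,500 lux with 12 hours of darkness. The mild allele keeps its structure for ten days this way. Do not skip the nights, since continuous light makes controls form clusters too.

Inspect the controls for Arl8 rows beside the rhabdomere bases, which appear reliably only after bright days. Then verify mutant rhabdomeres with phalloidin and express spot size and intensity relative to controls stained in parallel. These settings rest on one allele in one laboratory, and failure in dim light is inferred, so include some shelf vials.

Pilot brightness and duration separately for your other lines. Some mutants deteriorate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light. Shorten or dim the exposure wherever rhabdomeres suffer.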